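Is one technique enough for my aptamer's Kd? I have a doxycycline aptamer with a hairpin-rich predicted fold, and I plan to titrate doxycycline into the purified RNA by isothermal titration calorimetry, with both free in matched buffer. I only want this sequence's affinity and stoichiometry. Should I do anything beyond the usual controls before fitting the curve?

The usual controls are enough. Extra work is warranted when you are searching a pool for the strongest switch: Capture-SELEX can leave an excellent doxycycline regulator rare, probably because it pairs poorly with the bead-bound oligonucleotide. There you would test bead loading and consider a column selection too.

You have one purified RNA in solution, so it has no beads to dock on and no pool to compete with. Refold it consistently, measure both concentrations carefully, and subtract a ligand-into-buffer titration. Then fit the binding curve and report Kd and stoichiometry from replicate runs.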